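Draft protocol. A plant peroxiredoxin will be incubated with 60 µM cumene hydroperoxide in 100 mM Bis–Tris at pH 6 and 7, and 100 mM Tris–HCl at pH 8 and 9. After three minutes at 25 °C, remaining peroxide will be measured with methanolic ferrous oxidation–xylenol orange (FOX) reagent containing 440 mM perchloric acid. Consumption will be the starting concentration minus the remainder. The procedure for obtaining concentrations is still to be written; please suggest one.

Comments. The four conditions differ in what accompanies the analyte into the well. Such companions can strengthen or weaken a signal, so a universal conversion would credit the enzyme with differences that arise during detection.

Here you measure what is left, so a stronger response looks like less activity. Cumene hydroperoxide gives about 60% more colour in Tris at pH 9 than at pH 8, and about double at pH 10. Why is unresolved. On a pH 8 curve, a pH 9 reaction that had consumed over a third of its peroxide could appear inactive.

The reagent's excess acid does not remove this dependence on buffer and pH, so calibrate all four conditions individually.

1. Prepare 0, 15, 30, 45 and 60 µM standards in each buffer, using the reaction batches and including any reductant the reactions contain.
2. Mix 30 µL of each standard or sample with 150 µL of fresh reagent, and read at 570 nm after 15 minutes.
3. Fit four separate lines, and confirm that each no-enzyme control reads near 60 µM on its own line.
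4. Convert every sample with its matching line before calculating consumption.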